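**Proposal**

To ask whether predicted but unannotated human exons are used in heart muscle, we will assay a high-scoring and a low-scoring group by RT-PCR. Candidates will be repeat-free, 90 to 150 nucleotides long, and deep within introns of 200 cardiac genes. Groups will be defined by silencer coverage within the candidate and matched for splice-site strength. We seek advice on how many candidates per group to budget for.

**Review**

The number depends on how well the groups are sorted, and they are being sorted on an absolute level across unlike backgrounds. Such sorting partly groups items by where they came from. Each group then contains members that belong in the other, and the expected difference shrinks.

Here, pseudo-exons from silencer-poor introns will dilute the promising group, while true exons from silencer-rich regions will enter the comparison group. A weak result could be misread as showing that silencers predict nothing in heart.

Please define the groups by contrast with each candidate's flanks, which separates real exons from pseudo-exons better. Calculate (De − Di) / max(De, Di), taking De as silencer coverage of the candidate after trimming 3 nucleotides per end. For Di, pool 100 intronic nucleotides from each side, skipping 20 upstream and 6 downstream. Draw the promising group from below about −0.22 and the comparison group from near zero. Rarely included exons show less contrast than established ones, so pilot both groups and set the final numbers from their observed inclusion rates.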